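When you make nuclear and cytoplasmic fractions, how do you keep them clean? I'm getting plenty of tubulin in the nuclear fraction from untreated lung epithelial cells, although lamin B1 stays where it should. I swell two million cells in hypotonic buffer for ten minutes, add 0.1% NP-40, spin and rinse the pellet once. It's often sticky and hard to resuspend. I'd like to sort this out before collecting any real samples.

My best bet is that some nuclei are rupturing, and the released DNA traps cytoplasm that one rinse can't remove. Incomplete cell lysis is the other main possibility. Lamin B1 won't distinguish them, because it pellets either way.

Check a little suspension with trypan blue before and after detergent, and after spinning. You want smooth, separate blue nuclei.

1. If you see strings or clumps, be gentler. Include 1.5 mM MgCl2, keep everything cold, limit detergent exposure to two or three minutes and spin at 500 g for five minutes. Resuspend with a wide-bore tip.
2. If you see intact cells or cytoplasmic collars, increase lysis. Start from a single-cell suspension in about 400 µL and compare 0.1%, 0.25% and 0.5% NP-40, choosing the lowest that frees the nuclei.
3. If the nuclei look clean, it's probably carryover. Remove all the supernatant and wash two or three times in 1 mL of isotonic buffer with magnesium, including 0.1% NP-40 in the first wash. Change tubes for the last.

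If tubulin persists, spin the nuclei through a cushion of roughly 0.9 M sucrose at 3,000 g for ten minutes. Save any nuclease for the final nuclear lysate.

Blot equal cell equivalents, since equal protein loading exaggerates nuclear contamination, and add GAPDH and histone H3 to track carryover and rupture.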